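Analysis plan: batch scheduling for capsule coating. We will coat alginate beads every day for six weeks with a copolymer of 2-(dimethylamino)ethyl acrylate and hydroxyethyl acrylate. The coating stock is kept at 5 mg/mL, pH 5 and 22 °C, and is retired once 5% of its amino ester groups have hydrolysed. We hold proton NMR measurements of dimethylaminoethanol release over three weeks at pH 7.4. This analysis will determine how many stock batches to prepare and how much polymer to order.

The batch count will rest on rates measured at pH 5. Scaling the existing data by hydroxide concentration would predict a 250-fold slowdown and suggest that one batch is enough. The real protection is only about sevenfold at first and twentyfold later. A three-week average would also hide the fast opening phase, which every new batch goes through.

We will record the released fraction x in the coating stock immediately, several times on day one, and daily for at least a week, checking pH each time. From −ln(1 − x) against time, we will fit an early slope k1, a later slope k2 and a breakpoint t1.

The budget is B = −ln(0.95) + ln(1 − x0), where x0 is the fraction already hydrolysed. Using upper confidence bounds on the rates, batch life is B/k1 if B ≤ k1·t1, and t1 + (B − k1·t1)/k2 otherwise. A separate batch aged to expiry will confirm it.

Provisionally, k1 ≈ 0.016 per day gives three days for intact polymer, so we will budget for fourteen batches until measurements justify fewer.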